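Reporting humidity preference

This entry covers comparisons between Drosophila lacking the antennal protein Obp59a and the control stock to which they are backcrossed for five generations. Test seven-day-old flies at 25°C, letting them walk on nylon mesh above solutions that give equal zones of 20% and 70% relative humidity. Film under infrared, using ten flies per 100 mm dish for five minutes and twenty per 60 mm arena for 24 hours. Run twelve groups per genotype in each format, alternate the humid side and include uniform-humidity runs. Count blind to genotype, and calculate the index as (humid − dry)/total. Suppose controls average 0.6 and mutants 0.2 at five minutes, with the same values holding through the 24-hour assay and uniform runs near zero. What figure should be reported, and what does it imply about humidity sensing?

An index of 0.6 means that 80% of flies are on the humid side, and an index of 0.2 means that 60% are. Alternating the humid side and obtaining values near zero in uniform runs makes a positional bias an unlikely source of either preference. Backcrossing limits background differences, and blind counting protects the scoring.

Because flies must walk to express a choice, sluggish or unhealthy mutants could in principle score low despite sensing humidity normally. Slow flies, however, would catch up with time. A fly walking at roughly 10 mm per second can cross either arena in about ten seconds or less, and the long assay allows 288 times as long in a smaller space. Even a tenfold slowing would leave ample opportunity to choose, yet the gap is unchanged through 24 hours. To dilute 0.6 to 0.2 through immobility alone, about two-thirds of the mutants would have to remain stranded at random all day, which would be unmistakable during counting. Poor mobility is therefore not a credible explanation for this pattern.

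Treat each group as one replicate, giving twelve per genotype in each format. Present the two formats separately, with confidence intervals calculated from the variation between groups, and compare the mutants with their uniform-humidity runs to assess the remaining preference.

Report a preference index of 0.2 in mutants against 0.6 in controls, a reduction of 0.4 index units, or about two-thirds, at both five minutes and 24 hours. This supports a role for Obp59a in normal humidity sensing, with its loss causing a prompt, lasting impairment while leaving a weak preference for humid air.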